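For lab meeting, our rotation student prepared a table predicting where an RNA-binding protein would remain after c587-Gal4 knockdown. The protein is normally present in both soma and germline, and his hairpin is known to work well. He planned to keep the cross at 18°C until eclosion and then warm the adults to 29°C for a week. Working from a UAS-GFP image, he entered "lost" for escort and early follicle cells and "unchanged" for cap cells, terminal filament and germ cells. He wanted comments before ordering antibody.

The entry that most needs changing is the one for cap cells, which should read "reduced or undetectable." A reporter picture shows only where Gal4 makes enough GFP to see. Lower activity may still support RNAi, and this driver also runs in most somatic precursors of the larval ovary. His cool incubator does not guarantee that cap cells keep their protein.

The escort, early follicle and germ cell predictions can stand. The terminal filament should become "probably retained, not confirmed."

To test the table, he should cross in PZ1444 to recognize cap and escort cells without relying on Gal4, telling them apart by location and shape. He should stain knockdown and control ovaries both at eclosion and after the warm week, using germ cells to judge staining quality. With background removed, knockdown intensity over control intensity for the same cell type estimates what remains. A nonoverlapping hairpin should be checked too.

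I advised against predicting a numerical drop. The existing observations are few and qualitative, and a long-lived protein could survive in cap cells.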